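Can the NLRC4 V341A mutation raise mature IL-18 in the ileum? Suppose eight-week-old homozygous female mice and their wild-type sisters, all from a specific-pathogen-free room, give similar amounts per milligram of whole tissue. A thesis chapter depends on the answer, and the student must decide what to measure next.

Most people would subtract the wild-type mean from the mutant mean: D = M − W. But W depends on the microbiota, so D belongs to one housing condition. Without microbes, W approaches zero while this mutation still raises IL-18. Thus D(germ-free) can be positive when D(colonized) is undetectable. Neither determines the other, since microbial and mutant contributions need not add.

Check serum IL-18 and colonic epithelial precursor first. If only these rise, compare matched littermates both germ-free and colonized, and report the two values of D separately.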